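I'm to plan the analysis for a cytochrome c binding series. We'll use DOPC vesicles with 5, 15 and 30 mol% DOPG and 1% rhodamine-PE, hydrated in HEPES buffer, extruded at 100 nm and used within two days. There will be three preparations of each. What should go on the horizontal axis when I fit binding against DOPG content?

The obvious choice is the percentage I pipette, which lets a recipe stand for a product. That fails whenever processing keeps some ingredients better than others.

It can happen with these very lipids. Fusion in fluorinated-oil droplets, followed by release, retains DOPC and the dye only about a third as well as DOPG, possibly through losses to the oil. The DOPG fraction can more than double, so that route calls for a starting mix set from measured retentions and a check of the product.

But ours are only hydrated and extruded, and those steps cause no detectable shift. I'll plot against 5, 15 and 30 mol%, with the preparations as replicates.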